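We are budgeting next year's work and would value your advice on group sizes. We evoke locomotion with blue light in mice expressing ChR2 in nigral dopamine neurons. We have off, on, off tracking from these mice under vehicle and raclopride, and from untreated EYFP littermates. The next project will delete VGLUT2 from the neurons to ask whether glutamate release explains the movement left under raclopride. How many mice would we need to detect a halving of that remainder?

First establish that there is an opsin-driven remainder to halve. Under raclopride, opsin-free mice can move more during laser delivery even if they ignore it untreated. Much or all of your remainder could be that response, leaving the knockout project with nothing to explain. Evidence for this is confined to one dose and setup, so check on your own rig before breeding.

Test ChR2 and EYFP mice with both raclopride and vehicle, counterbalanced and separated by washout, with equal light power and exposure history. Express each session as illuminated minus baseline distance per minute, and inspect the EYFP values by treatment. Your real remainder is the mean ChR2 change under raclopride minus the mean EYFP change under raclopride.

If its confidence interval is clearly positive, use half of a cautious estimate as the target effect. Calculate group sizes from the pilot variability, including drugged opsin-free mice of each genotype. Using the raw rise could overstate the target and leave you underpowered. If the interval is wide and includes zero, budget for resolving that first.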